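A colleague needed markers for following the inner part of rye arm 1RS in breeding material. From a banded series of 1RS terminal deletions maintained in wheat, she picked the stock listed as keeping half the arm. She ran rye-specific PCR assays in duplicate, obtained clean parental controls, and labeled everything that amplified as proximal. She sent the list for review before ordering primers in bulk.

The list is premature. Her stock could carry a piece from near the tip, rejoined to the broken end and too small to see. Its markers would look proximal in both duplicates. She should add two or more independent stocks that keep more of 1RS, including the next break outward, and accept only markers present in hers and all of those. Any that repeatedly fail in the longer stocks should be positioned without her original stock. She should also infer stock content and break order from the whole score table, treating catalog values as provisional.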